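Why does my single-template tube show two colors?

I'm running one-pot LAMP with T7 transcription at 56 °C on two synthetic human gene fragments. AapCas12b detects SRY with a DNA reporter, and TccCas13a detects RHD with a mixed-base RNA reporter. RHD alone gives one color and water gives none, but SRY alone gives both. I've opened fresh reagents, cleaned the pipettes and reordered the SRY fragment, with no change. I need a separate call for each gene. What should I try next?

Leave TccCas13a out and run the mix with and without SRY. If the RNA channel rises only with SRY, activated AapCas12b is cutting your RNA reporter. It can cut most RNA reporters, though it spares poly(U). Cleaning cannot fix that, and water looks fine because it never activates the enzyme. Your enzyme pair has behaved well for others, for unknown reasons, so do confirm the cause.

If it is confirmed, move RHD to HheCas13a with a poly(U) reporter and keep SRY on AapCas12b with poly(T). Screen primers and guides before committing, because HheCas13a sometimes gives no usable one-pot signal. Save TccCas13a for an internal control, and only if SRY itself can count as proof of a valid sample. Don't buy BrCas12b, which cuts RNA too.

Try 80 nM of each enzyme–guide complex, 4 µM poly(T) and 1 µM poly(U) for an hour at 56 °C. Run water, each fragment and both together, subtract the water signal, and scale each channel to its corrected maximum. You pass when plenty of SRY leaves the RHD channel at baseline.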